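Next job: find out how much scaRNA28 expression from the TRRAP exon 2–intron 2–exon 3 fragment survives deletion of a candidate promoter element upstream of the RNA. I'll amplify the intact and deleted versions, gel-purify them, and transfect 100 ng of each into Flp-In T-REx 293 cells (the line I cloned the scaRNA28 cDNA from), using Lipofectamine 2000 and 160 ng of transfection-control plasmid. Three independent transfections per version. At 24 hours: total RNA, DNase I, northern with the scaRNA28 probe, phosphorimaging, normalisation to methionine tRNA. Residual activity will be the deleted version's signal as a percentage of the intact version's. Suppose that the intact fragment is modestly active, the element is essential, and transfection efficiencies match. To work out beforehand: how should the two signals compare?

Deleting an essential element should seemingly leave almost no signal. However, these cells supplied the scaRNA28 cDNA, so they make the RNA themselves, and the probe detects that identical native RNA in both lanes. With only modest expression from the fragment, this background will be a large part of the total. If the intact fragment adds as much again as the cells already make, a completely inactive deletion will read as 50% residual activity. Methionine tRNA normalisation does not remove this.

Add a control-plasmid-only transfection and calculate (deleted − control)/(intact − control). Expect the deleted signal to sit at the endogenous level, modestly below intact, with residual activity near zero only after subtraction.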